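How can a cleaner test give a worse answer?

A nanobody, which is a small antibody fragment, may bind histones H2A and H2B only when they are together. Running each purified histone in its own gel lane produces blanks, and the real target gets crossed off.

A mutant of the cancer protein EWS/FLI may hardly activate a reporter through a lone DNA repeat, yet perform fully when that repeat lies within its natural promoter. Nearby factors possibly make up for its weakness. In both examples, isolation takes away needed help.

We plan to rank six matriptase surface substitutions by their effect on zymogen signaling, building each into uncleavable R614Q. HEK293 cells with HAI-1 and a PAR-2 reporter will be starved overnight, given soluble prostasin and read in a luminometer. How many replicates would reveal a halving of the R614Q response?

Any replicate estimate assumes that there is a response to halve, and a partner lifted out of its setting may not produce one.

| Tested molecule | Reduced setting | Fuller setting |
|---|---|---|
| Nanobody | One histone | Histone pair |
| EWS/FLI mutant | Lone repeat | Native promoter |
| R614Q | Soluble prostasin | Anchored prostasin |

With the parent construct at background, harmless and damaging substitutions would look alike, however often they were measured.

R614Q is falsely silent with soluble prostasin, although wildtype responds. It reaches roughly wildtype output with coexpressed active prostasin, probably because both then occupy one membrane. Run a pilot with 100 ng of full-length prostasin plasmid per well of a 24-well plate, keeping HAI-1 fixed. Once R614Q clearly exceeds dead S805A matriptase, calculate replicate numbers from that gap and the variation between independent transfections.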